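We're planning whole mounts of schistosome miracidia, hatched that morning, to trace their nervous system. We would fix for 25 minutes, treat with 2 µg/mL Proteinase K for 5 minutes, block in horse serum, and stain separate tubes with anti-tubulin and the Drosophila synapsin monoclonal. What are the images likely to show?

Your targets have to sit through an enzyme that is aimed at something else but can attack them too. When that happens, the more vulnerable signal drops out and the tougher ones make the preparation look healthy. Ancient DNA researchers meet this when enzymes added to destroy unwanted adaptor products also attack the damaged bases that establish a sample's authenticity. The signature can vanish from one end of the molecules while library yield looks normal.

I suspect you would get handsome cilia, your equivalent of the normal yield, and few nerves, so you would draw too sparse a nervous system. In cercariae, that dose often wipes out neural tubulin labeling while leaving flame cells bright. Protease also impairs synapsin staining, probably by destroying the epitope. I'm extrapolating the damage to miracidia, so compare digested and undigested aliquots for tubulin, judging nerves and cilia separately.

For synapsin, go straight to the protease-free method, which does work in miracidia. Fix in 4% formaldehyde for 2 hours, rinse in PBS with 0.3% Triton X-100, and permeabilize in 1% SDS in PBS for 20 minutes at room temperature. Rinse again before blocking. Should the nerves still be dim, try a peroxidase secondary with tyramide, and keep Proteinase K out of the tube.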